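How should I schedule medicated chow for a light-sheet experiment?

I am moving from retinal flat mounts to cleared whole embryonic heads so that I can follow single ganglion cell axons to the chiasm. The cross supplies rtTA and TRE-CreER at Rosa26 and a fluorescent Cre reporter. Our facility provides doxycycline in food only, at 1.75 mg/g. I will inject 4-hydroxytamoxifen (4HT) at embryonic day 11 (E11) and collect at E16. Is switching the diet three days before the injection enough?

Best answer: Switch the diet at about E3, using the plug date, and keep it on through E12. Feeding the drug and imaging by light sheet leave the promoter's biology unchanged. Without early activation, TRE-CreER can lose inducibility, probably through epigenetic silencing. Starting after about E5 leaves few or no labeled ganglion cells, however much 4HT you inject.

Aim for E2–E4, because feeding from conception allows some recombination without 4HT. Then titrate the E11 injection alongside chow-only controls. The window is approximate, so confirm labeling in a pilot before booking the microscope.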